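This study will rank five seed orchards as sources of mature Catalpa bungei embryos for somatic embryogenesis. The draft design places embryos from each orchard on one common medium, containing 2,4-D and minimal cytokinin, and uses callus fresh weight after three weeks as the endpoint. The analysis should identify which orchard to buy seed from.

Weight could favor dying tissue: in half-sib family 12–13, this medium gives only brown callus that eventually dies, whereas benzyladenine (BA) with NAA gives green callus. Other sources need checking, so we will test each orchard on MS with 0.2 mg/L NAA and 1.0, 1.5 or 2.0 mg/L BA, with light as our best guess. We will score colors separately at 20 days, pass green callus through DKW and back to MS, both supplemented with BA, zeatin and NAA, and choose the orchard by confirmed embryo production.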